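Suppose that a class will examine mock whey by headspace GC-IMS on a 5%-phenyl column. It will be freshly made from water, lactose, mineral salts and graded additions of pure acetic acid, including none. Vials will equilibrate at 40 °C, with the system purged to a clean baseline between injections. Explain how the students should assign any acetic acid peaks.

Model answer: Carryover is an obvious concern, but purging to a clean baseline deals with it. Identification by position is less secure whenever a sample holds other substances that could occupy that position. In fermented dairy, ethyl acetate and diacetyl can supply three apparent acid peaks while 700 mg/L of acid goes unseen. Laboratories differ, so analysts of real ferments should check all three standards and a low-yeast product with at least as much acid, trying a polar column or a drift tube near 120 °C if diacetyl overlaps.

Such imitation requires the imitators, however, and this unfermented mixture contains neither. Ordinary matching is sound. The students should run an acetic acid standard under the same conditions, and assign the peaks that match its retention and drift times and are absent from the blank.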